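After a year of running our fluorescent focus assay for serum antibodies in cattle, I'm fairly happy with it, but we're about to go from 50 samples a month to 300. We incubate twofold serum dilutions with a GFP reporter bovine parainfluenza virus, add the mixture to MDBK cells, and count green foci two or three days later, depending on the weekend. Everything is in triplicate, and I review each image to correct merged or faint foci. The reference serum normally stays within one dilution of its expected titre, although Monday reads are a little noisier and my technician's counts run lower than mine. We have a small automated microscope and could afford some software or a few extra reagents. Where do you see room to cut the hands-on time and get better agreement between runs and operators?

Fix the plates at one set time, then automate the counting. Monday's noise probably reflects merging and secondary spread.

- Compare 18, 24 and 48 hours, choosing the earliest with clear, separate foci. Fix in 4% formaldehyde for 15 minutes and store dark in PBS at 4°C. Starting Monday to Wednesday avoids weekends.
- Use CellProfiler or Fiji with locked settings for both operators, reviewing only flagged wells. If foci still merge, add a methylcellulose overlay or measure GFP area. If your strain fuses cells, dying syncytia might lose GFP, so check one DAPI-stained plate for clusters of nuclei that aren't green, and fix earlier if they're common.
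- Fit 50% titres against each plate's virus-only wells, using single-use virus aliquots and tracking the reference serum.
- Reanalyse old data as duplicates. If titres hold, drop the third well and save a third of the plates.

Before switching, run about 30 sera both ways, including negatives and weak positives, as titres may shift.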